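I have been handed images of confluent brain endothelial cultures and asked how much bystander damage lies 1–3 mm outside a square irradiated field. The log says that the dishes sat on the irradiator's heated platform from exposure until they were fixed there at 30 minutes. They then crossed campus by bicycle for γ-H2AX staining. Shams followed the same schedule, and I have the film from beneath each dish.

Bystander damage seems to depend on living cells passing along and renewing a signal, helped by messengers that build up just above the monolayer. Moving a dish between irradiation and fixation probably dilutes them, which can lower damage far from the field. So I need to place that bicycle ride in the sequence.

It came after fixation. The cultures were warm and still throughout signalling, and shaking fixed cells cannot undo the γ-H2AX already formed. I have no reason to request a handling comparison or to call these values underestimates because of the journey.

I will do the ordinary analysis. I will mark the border at two thirds of the film's maximum intensity and confirm that a dose at its detection limit gives no response. Then I will bin nuclei by distance, compute 100 × positive / total, and subtract the sham percentage. After checking some fields against high-magnification foci counts, I will report the excess at 1–3 mm as the undisturbed response at 30 minutes, with its variation between dishes.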